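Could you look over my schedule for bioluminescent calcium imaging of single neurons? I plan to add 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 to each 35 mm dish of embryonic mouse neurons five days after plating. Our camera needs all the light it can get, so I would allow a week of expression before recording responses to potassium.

That week can cost you signal. At this dose, Orange CaMBI 110 forms extensive fluorescent puncta by day 5 after transduction, and punctate neurons give little bioluminescence and fail to respond.

Switch to the indicator BRIC, with 100 µM diphenylterazine. Under the same protocol, it forms no puncta and gives larger responses.

If you must keep your sensor, record on day 4 after transduction with 100 µM furimazine and about 30 mM final potassium. Even then, identify punctate cells by fluorescence before viewing responses, exclude them, and report the fraction removed.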